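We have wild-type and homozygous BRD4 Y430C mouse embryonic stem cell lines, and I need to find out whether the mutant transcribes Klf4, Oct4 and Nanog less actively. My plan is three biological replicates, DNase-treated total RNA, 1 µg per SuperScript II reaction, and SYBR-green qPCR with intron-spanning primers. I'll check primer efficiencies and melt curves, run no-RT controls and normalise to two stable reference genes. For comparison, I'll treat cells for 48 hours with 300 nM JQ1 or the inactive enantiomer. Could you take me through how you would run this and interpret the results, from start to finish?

I picture a Klf4 message being made, spliced and destroyed within roughly an hour or two. Nanog lasts a few hours and Oct4 somewhat longer. Could stability hide reduced transcription? These cells have carried the mutation for many days, so every pool has settled at synthesis divided by decay. Halving synthesis halves even a stable message. Masking would require all three lifetimes to lengthen correspondingly, which is possible, but I have no particular reason to expect it.

I also consider what the cell experiences before lysis. Crowding or exhausted medium weakens LIF signalling, and Klf4 responds quickly. I would match passage and density, feed at the same interval before harvest, and lyse directly in the dish. After 48 hours in JQ1, cells may be slowing and differentiating, so I would treat that arm as evidence that the assay detects a fall, without assuming the fall is entirely direct.

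I would then run your plan as written, using three independent cultures, DNase treatment and 1 µg per reaction. I would require efficiencies of about 90 to 110 percent, single melt peaks, clean no-RT controls and reference Ct values that hold steady across genotypes and treatments. I would normalise to both references and compare delta Ct values for mutant against wild type, and JQ1 against its enantiomer.

I expect JQ1 to lower Nanog and Klf4, and probably Oct4 less strongly. A reproducible one-cycle delay in the mutant means about half the mRNA, most simply from reduced transcription. Unchanged values with a working JQ1 control argue against a substantial reduction relative to the references, although changes below roughly 30 percent could escape detection.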